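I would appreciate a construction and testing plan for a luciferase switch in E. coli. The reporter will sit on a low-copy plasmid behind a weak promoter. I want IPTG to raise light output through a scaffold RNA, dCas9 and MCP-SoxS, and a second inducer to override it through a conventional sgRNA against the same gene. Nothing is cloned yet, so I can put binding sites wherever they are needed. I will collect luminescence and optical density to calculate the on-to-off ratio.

The important change is to give the override guide the same MS2 scaffold as the activating guide. With a conventional sgRNA on the same gene, your on state would be very weak even without the second inducer. Inducing such a guide also strongly reduces activation when it has no binding site. Matching the scaffolds corrects both problems.

1. Make both guides with the b2 scaffold and one 3′ MS2 hairpin, and express MCP-SoxS strongly.
2. Put the activation site 81 bases upstream of the transcription start.
3. Put the override site downstream of the promoter. A scaffolded guide represses from there even though it recruits SoxS.
4. Build a control that is identical except that it lacks the override site. Keep the override guide in it. Results are not consistent between labs, and this control shows what happens in your hands.
5. Grow both circuits with no inducer, IPTG alone, the second inducer alone and both. Divide background-corrected luminescence by optical density.
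6. In the control, compare IPTG alone with both inducers. A drop means that inducing the override lowers activation without its target.
7. Compare the two circuits with IPTG alone. A much dimmer full circuit means that you are losing activation before the override is induced.
8. In the full circuit, divide the IPTG-only signal by the signal with both inducers to obtain your ratio. Check that the off state is low enough, since a scaffolded guide may not repress as strongly as a conventional one.

Don't rely on adding dCas9 to rescue the original design. Its benefit is unproven, and high levels are toxic. Removing four bases from the sgRNA won't serve either, because it leaves almost no activation when the guides share a gene.

Go ahead with matched scaffolds, and accept the switch when steps 6 and 7 show neither fault and the ratio meets your needs.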